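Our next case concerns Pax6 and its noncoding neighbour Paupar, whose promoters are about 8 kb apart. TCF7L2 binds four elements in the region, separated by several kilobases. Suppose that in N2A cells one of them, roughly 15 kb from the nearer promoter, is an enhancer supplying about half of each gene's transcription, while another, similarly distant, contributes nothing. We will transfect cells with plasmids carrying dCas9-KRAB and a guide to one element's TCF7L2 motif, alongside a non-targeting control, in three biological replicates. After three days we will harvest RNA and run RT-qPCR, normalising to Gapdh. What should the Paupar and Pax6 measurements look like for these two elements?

KRAB recruits KAP1 and the machinery that methylates H3K9, silencing the chromatin around the guide's target. We might wonder whether placing it anywhere in this region would lower both genes, making even an idle element look like a shared enhancer. For that to happen, repression would have to reach a promoter 15 kb away, or the real enhancer several kilobases away. KRAB-induced marks can spread, but effective repression by transiently expressed dCas9-KRAB is usually concentrated within roughly a kilobase or two of the guide. At these spacings, we can expect to test each element separately.

Fully silencing the enhancer would remove half of each gene's transcription, and three days should give the existing RNA time to turn over. However, some cells will escape transfection, and silencing will be incomplete. If, for illustration, 70% of cells lose 80% of their enhancer activity, each transcript falls by 28%.

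Targeting the enhancer should therefore lower both Paupar and Pax6 to roughly 60–80% of the non-targeting control, while targeting the inactive element should leave both essentially unchanged.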